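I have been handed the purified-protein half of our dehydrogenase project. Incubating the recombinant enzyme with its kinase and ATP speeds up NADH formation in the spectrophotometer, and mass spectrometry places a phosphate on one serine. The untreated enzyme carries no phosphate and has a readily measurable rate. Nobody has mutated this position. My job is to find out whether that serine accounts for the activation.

I need a replacement that leaves catalysis intact, because a broken enzyme would also ignore the kinase. Alanine resembles serine, but that guarantees nothing. At Ser-505 of phospholipase D1, it reportedly destroys basal activity while glutamine preserves it. That is only one site, so I will make both and measure. Before adding kinase, I will divide each mutant's blank-subtracted rate by the blank-subtracted wild-type rate at equal enzyme concentration. I will take forward whichever gives about one within replicate scatter. If neither does, these mutants cannot settle the question.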